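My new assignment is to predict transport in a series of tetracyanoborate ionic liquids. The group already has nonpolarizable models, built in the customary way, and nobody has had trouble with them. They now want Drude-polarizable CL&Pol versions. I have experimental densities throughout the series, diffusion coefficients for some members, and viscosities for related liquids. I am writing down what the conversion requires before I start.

The shared anion deserves most of my attention, since an error there could shift the whole series while leaving the cation trends convincing. CHELPG charges can serve tetracyanoborate adequately until dipoles become inducible. Then the anions may gather into clusters, and diffusion of both ions drops around four- to sevenfold. A trouble-free history therefore tells me little.

I will use atomic dipole moment corrected Hirshfeld charges, or ADCH. They involve no fit to the surrounding potential, which may say too little about the inner atoms. I regard that explanation as a hypothesis.

First, I optimize the anion and pass its wavefunction to Multiwfn. It evaluates q_A = Z_A − ∫w_A ρ dr, with Z_A the nuclear charge, ρ the electron density and w_A the atom's fraction of the summed free-atom densities. The correction then converts each atomic dipole into neighboring charges with the same dipole and no net charge.

Second, I symmetrize the corrected values and hold q_B + 4q_C + 4q_N at −1, applying no scale factor.

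Third, I write them into the topology ahead of Drude generation, so that splitting an atom into core and Drude conserves its assigned charge.

Fourth, I reduce Lennard-Jones well depths solely between oppositely charged ions and check the pair table. The new charges only deliver if I get this right. Reducing all pairs can expand the liquid and overshoot diffusion by a factor of ten to twenty.

Fifth, I test each polarizable liquid against density and diffusion, substituting a viscosity-based ranking where diffusion is unmeasured. I also look for short-range growth in the anion–anion radial distribution function relative to the original model. For slow, aggregated liquids I vary just the anion charges. For fast, underdense ones I revisit the pair table.

Little is established beyond a couple of phosphonium salts at 298 K. Elsewhere, including other anions with buried atoms, I will put both charge schemes through these tests.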